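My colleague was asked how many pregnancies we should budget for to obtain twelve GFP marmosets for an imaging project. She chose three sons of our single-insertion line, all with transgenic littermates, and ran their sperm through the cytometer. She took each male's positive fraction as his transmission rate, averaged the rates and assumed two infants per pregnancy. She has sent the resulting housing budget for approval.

Confirm each sire by PCR on sperm and on skin fibroblasts depleted of blood cells by freezing, thawing and at least five days of reculture. Marmosets acquire their littermates' blood cells, and limited evidence shows that a non-carrier can have substantially fluorescent sperm. This budget could therefore fund pairings that yield no carriers. Keep males positive in both tests, replace those negative in both, and retest unclear cases using purified sperm. Then discard the flow percentages and assume 50% transmission. Twelve carriers require about twelve twin pregnancies before losses, with expression checked separately.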